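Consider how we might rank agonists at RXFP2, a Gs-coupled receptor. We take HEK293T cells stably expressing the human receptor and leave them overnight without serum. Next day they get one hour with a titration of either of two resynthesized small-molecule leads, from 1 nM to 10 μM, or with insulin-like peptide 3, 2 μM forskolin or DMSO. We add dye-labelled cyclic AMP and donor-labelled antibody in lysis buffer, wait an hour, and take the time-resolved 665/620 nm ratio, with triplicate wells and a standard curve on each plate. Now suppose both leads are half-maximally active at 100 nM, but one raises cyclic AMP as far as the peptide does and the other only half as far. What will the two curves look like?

The assay is a competition. When dye-labelled cyclic AMP binds the donor-labelled antibody, energy transfer produces emission at 665 nm. Cyclic AMP from the cells displaces the labelled form, so the 665/620 nm ratio falls as the receptor is activated. Our raw curves will therefore slope downwards, with the stronger lead reaching the lower plateau.

Because the ratio is not linear in cyclic AMP, half as much cyclic AMP need not give half the fall, and the raw midpoints can be displaced. Our standard curve on each plate takes care of this. We keep samples within its working range, convert ratios to concentrations, and then set DMSO to 0% and the peptide maximum to 100%, with forskolin confirming that the cells can respond.

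Plotted this way against log concentration, both leads give rising sigmoid curves with midpoints at 100 nM. Assuming Hill slopes near one, both are close to baseline at 1 nM, reach about 90% of their own maxima at 1 μM, and have levelled off by 10 μM. The first passes through 50% of the peptide response at 100 nM and plateaus near 100%. The second passes through 25% and plateaus near 50%.

We thus see two curves at the same horizontal position, one half as tall as the other. The leads are equally potent, but the first is a full agonist in these cells and the second a partial agonist.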